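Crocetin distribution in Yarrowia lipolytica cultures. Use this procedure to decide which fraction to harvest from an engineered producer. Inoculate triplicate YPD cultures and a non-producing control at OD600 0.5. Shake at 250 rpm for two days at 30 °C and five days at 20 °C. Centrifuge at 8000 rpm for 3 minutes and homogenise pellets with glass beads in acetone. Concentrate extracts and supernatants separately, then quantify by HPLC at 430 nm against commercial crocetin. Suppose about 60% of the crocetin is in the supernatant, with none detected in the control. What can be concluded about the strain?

Let's imagine we chose the supernatant and turned out to be wrong, despite agreeing triplicates and a blank control. That control shows that the peak depends on the engineered pathway, but it cannot show how crocetin reached each fraction or how much we lost.

Working backwards, we first meet extraction and concentration. Crocetin has limited solubility in acetone, and incomplete bead breakage would also undercount the pellet. To turn a true 50:50 split into 60:40, pellet recovery would have to be only two-thirds of supernatant recovery. Thorough homogenisation of small samples in excess solvent should usually do better, and re-extracting the residue would reveal a shortfall. At the centrifuge, lipid-rich cells could float, but YPD is nitrogen-rich and does not favour heavy lipid storage, so this spin should collect nearly all of them.

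Further back, we have seven days in which cells could die and spill their contents. For lysis alone to explain the result, cells holding about 60% of the product would have to break open or become leaky. That would be a collapse of the culture, whereas Yarrowia tolerates stationary phase well and 20 °C is mild. Some leakage is likely, but we need little of it to explain the finding. Crocetin is a small dicarboxylic acid, much more polar than its carotenoid precursors, and can plausibly leave intact cells. Any product released by lysis would also still be there to harvest.

We can conclude that the strain makes crocetin and that, under these conditions, most of the recovered product is in the medium by day seven. The measurement does not identify the route out or establish active transport. If we harvest one fraction, it should be the supernatant, although the pellet holds about 40% and is worth extracting too when total yield matters.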